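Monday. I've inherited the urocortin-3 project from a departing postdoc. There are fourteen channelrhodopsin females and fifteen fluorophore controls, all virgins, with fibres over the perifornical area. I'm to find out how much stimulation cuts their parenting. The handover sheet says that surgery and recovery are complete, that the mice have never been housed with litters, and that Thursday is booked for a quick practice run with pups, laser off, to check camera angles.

Thursday's practice run would be their first encounter with pups, and it would be unstimulated. That alone could establish parenting that the laser can't override later. I'll check the cameras and habituate to tethers without pups. A baseline or counterbalanced order would carry the same risk.

So I'll run ON, OFF, ON, a day apart, with identical light for controls. Each mouse gets two pups aged one to four days, opposite her nest, for five minutes from snout contact. Any bite ends the test immediately. I'll score retrievals, latency, nest time with pups and investigation bouts, keeping non-retrievers as censored.

I mustn't lose heart after session one. What matters is the group-by-session interaction, with controls improving and opsin females dropping in the second ON session. I'll check the OFF day for carryover, then locomotion, expression and placement.

I won't be able to tell acute from cumulative effects. The case for this order also rests on little data, so I'll ask for extra females to compare both orders.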